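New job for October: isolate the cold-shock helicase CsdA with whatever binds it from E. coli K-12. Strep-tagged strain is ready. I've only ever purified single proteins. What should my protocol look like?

Use one fast, gentle Strep-Tactin step followed by mass spectrometry of the whole eluate. Unlike in a single-protein prep, you want to keep the extra bands, so wash lightly and process the untagged parent alongside, in triplicate.

First check that your strain grows normally at 15 to 20 °C, where CsdA matters. Grow a litre in LB at 37 °C to an OD600 of 0.5, shift to 15 °C for one to two hours, then harvest cold and freeze.

Resuspend in 10 ml of 50 mM HEPES pH 7.5, 150 mM KCl, 10 mM magnesium acetate, 5% glycerol and 0.1% NP-40, with EDTA-free protease inhibitors. Avoid standard Strep buffer, whose EDTA disrupts ribosomes. Lyse with lysozyme and brief sonication, adding RNase-free DNase, plus avidin to block biotinylated AccB. Clear at 20,000 g for 20 minutes, since ultracentrifugation would pellet ribosome-bound CsdA.

Bind to 200 µl of resin for an hour at 4 °C, wash four times with 1 ml, and elute with 2.5 mM desthiobiotin, or 50 mM biotin for XT resin. Blot every fraction in a pilot run.

Expect 50S proteins, assembly factors and possibly RNase E. Treat half the lysate with RNase A to see which depend on RNA. If you recover only bait, drop to 100 mM salt or try brief formaldehyde crosslinking. For wider coverage, analyse preps with and without ATP or its nonhydrolysable analogue AMP-PNP in the lysis and wash buffers, since nucleotide may stabilise some partners of a DEAD-box helicase like CsdA and displace others.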